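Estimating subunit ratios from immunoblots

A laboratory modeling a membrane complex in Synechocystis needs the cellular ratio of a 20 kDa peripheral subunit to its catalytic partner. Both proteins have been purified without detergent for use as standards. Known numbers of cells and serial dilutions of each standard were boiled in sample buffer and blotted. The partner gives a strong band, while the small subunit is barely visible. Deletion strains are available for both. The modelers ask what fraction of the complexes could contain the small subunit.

Before calculating a ratio, establish whether boiling has depleted the faint band. Heat in SDS can remove much or all of a membrane-associated protein's signal, however soluble the purified form is. The subunit would then seem too scarce to fill the complexes. Boiled standards do not correct this reliably, since pure protein and protein in extract need not suffer equally. Such losses are sparsely documented for globular proteins and must be checked individually.

Prepare fresh wild-type and deletion lysates by ice-cold sonication with protease inhibitors. After adding reducing Laemmli buffer, incubate half of every lysate and standard at room temperature for 10–15 minutes, and half at 95 °C for 5 minutes. Run equal loads together immediately. For each protein, select the treatment giving the strongest band that is absent from its deletion strain.

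Under that treatment, calibrate with standard spiked into deletion extract, staying within the linear range. Copies per cell equal (grams detected ÷ molar mass) × Avogadro's number ÷ cells loaded. Only then divide the subunit's copy number by its partner's.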